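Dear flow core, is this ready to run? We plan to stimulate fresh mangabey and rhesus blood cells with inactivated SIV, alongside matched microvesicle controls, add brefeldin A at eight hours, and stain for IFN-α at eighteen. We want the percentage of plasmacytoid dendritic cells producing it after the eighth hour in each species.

Cell debris in the virus preparation is the usual concern, but your microvesicle wells cover that.

What caught our eye was the long stretch before recording starts, since a response can rise and vanish while nothing is watching. Here, cytokine exported before brefeldin A cannot be stained. Mangabey cells respond strongly by two hours and fade sooner than rhesus cells, so anyone counting all responders needs a two-hour block.

You, however, are asking who produces after hour eight. Your assay may well miss an early burst, but a cell that has already finished is correctly negative for that question. Go ahead with 10 µg/mL brefeldin A at eight hours, harvest at eighteen, and report the percentages as production during that window.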